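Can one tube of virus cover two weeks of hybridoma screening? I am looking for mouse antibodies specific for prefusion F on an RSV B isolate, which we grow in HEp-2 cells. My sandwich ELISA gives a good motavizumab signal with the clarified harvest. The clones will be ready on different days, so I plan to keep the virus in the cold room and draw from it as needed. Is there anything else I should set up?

You risk discarding the very clones you want. F refolds spontaneously and irreversibly, and motavizumab hides this because it binds both conformations. On Vero-grown A2, expect almost no prefusion F after three refrigerated days. That timescale rests on limited evidence and your isolate may fare better, so measure it.

Using a capture antibody that blocks neither detector, titrate virus beside stabilized prefusion protein with AM22 and motavizumab. For each detector, pick an absorbance in the linear range and multiply the standard concentration there by the sample dilution factor there. Divide the AM22 result by the motavizumab result.

Choose your harvest time by that ratio, starting near 60 hours. Scrape and clarify cold without sonicating. Since you cannot finish that day, fix immediately, testing a formaldehyde series around 0.05% for 12–24 hours at room temperature beside an untreated control. Too little permits decay, and too much destroys binding. Take the middle of the range that retains both ratio and total F. Dialyze into 550 mM sodium chloride, store at −80 °C, verify inactivation separately and recheck aliquots throughout the screen.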